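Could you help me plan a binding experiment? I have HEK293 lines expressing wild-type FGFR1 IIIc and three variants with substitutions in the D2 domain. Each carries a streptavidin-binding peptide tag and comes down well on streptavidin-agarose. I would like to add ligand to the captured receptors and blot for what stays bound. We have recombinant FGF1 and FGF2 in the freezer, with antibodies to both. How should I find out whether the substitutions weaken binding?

Most people would reach for FGF1, since it binds every FGFR isoform and, being less basic, looks less likely to stick. Start with FGF2 instead. FGF1 can bind strongly to streptavidin-agarose itself, and boiling releases that ligand into the same band as the receptor-bound ligand. If background equals the specific wild-type signal, a dead variant looks half active.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Capture the receptor on equilibrated resin for one hour at 4°C. Wash with lysis buffer, then PBS.
3. Add 5 µg FGF2 to each sample and to an equal volume of empty resin. Incubate for one hour at 4°C. You need not add heparin.
4. Wash every tube with lysis buffer containing 0.3% Nonidet P-40, then PBS.
5. Elute in Laemmli buffer and blot for FGF2 and FGFR1.

Run only wild type and empty resin first. The empty resin should hold much less ligand, so adjust resin volume and wash number until it does. Subtraction cannot rescue a signal that is mostly background.

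Then add your D2 variants and calculate binding as (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1. If a variant matches wild type, repeat at lower doses, because 5 µg in 500 µL is roughly 600 nM and could saturate both. Remember that binding in lysate does not show that a variant reaches the cell surface.

These are working conditions with limited support, and they have not been shown to be optimal. The FGF1 background is unexplained and may differ with supplier, blocking or dose. Should you need FGF1 later, test it on receptor-free supports first.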